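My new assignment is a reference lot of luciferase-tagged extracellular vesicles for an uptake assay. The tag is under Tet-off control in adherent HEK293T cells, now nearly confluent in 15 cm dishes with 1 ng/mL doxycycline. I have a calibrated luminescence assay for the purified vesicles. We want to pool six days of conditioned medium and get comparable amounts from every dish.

My reflex is to wash out the repressor, but that could strip a different patch of 293T cells from each dish and shrink every later collection. Dilution should suffice: 0.5 mL of residue plus 24.5 mL of fresh medium leaves 0.02 ng/mL.

So I will aspirate, skip the rinse, and trickle warm doxycycline-free medium down the wall, replacing it after 24 hours. I am borrowing from sparse evidence on vector production, so I will first compare total tagged-vesicle signal per area in a few washed and unwashed dishes.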